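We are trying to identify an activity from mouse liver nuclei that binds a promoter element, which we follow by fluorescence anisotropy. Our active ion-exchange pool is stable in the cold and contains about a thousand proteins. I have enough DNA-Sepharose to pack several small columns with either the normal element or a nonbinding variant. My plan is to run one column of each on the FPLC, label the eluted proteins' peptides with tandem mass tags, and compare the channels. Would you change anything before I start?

Yes, add a second pair of columns. With one pass, sticky proteins dominate both channels, and factor retained on the variant weakens your contrast. Run half the pool through a variant column and load its flow-through onto a fresh normal column. Run the other half through normal, then fresh variant. The upstream columns trap sticky proteins and deplete the control of factor. Wash and elute only the downstream columns, identically, for labeling. This format is unproven, so confirm by anisotropy that activity passes the first variant column, is largely removed by the first normal one, and survives to elution.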